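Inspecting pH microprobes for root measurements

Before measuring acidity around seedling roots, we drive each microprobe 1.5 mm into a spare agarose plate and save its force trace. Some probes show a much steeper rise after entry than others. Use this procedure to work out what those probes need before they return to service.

Rising force can come from either fracture behavior or friction. Blunt tips can crack agarose conically and compress it, giving slopes tens of times above those of sharp tips cutting straight.

1. Record entry on camera with DiI, 2 mg/mL in ethanol, because traces alone cannot establish crack shape.
2. Measure pull-out force, because strong resistance suggests friction or adhesion.
3. Try a finer tip for cones and lubrication for drag, since the causes need different remedies.
4. Repeat both observations afterward, because outcomes are inconsistent across labs and our plates may differ.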